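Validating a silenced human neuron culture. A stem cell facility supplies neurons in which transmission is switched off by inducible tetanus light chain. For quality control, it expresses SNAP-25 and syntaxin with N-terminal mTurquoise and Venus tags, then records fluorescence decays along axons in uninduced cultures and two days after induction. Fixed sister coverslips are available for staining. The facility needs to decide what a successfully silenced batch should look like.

Requiring bouton FRET to vanish would risk rejecting good batches. VAMP2 cleavage nearly eliminates post-fusion cis complexes, which supply the shaft signal, but SNAP-25 and syntaxin can remain associated in boutons without supporting fusion. Set the criteria as follows.

1. Fit each decay with two exponentials, near 0.5 and 3.5 ns. Unless the fit models incomplete decay, multiply each amplitude by 1 − exp(−T/τ), where T is the pulse interval and τ is that component's lifetime. The bound fraction, A1, is the fast amplitude divided by the sum of both.

2. Compare cells at near-endogenous acceptor expression, calibrated by immunostaining, because A1 rises roughly linearly with acceptor level.

3. In uninduced cultures, calculate A1(bouton) − A1(adjacent shaft). This estimates the pool attributed to trans complexes, provided that cis complexes have equilibrated and the shaft has no docked vesicles.

4. Cross-check with C-terminally tagged syntaxin and VAMP2 in uninduced cells. These report only cis complexes, so boutons and shafts should match, and total minus cis should agree with step 3.

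5. Take the step 3 difference as the rough expectation for silenced boutons, with shafts near background. This is the decisive step, because a good batch should still have hotspots. In cultured cortical neurons, expect around 12% for this pair.

6. Judge cleavage by loss of VAMP2 staining and shaft FRET. Test for crowding with a syntaxin/syntaxin pair, which should show negligible binding.

The residual probably reflects binary complexes promoted by the active zone, but this is an inference, and tethering may contribute. Its size in human neurons cannot be assumed, so measure it in batches whose silence is confirmed electrically. The prediction does not cover cleavage of a labelled partner or acute block, when cis complexes may linger. Never treat silenced boutons as zero binding or read their FRET as readiness to release.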